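A pancreas researcher would naturally assume that the freshest slice best represents its donor. Yet newly cut slices give weaker insulin responses to glucose than those rested for a day, probably because they are still stressed by cutting.

Someone sequencing RNA might equally trust tissue separated into cells on ice. But chilled cells still transcribe heat shock genes during the procedure, exaggerating natural stress levels. Both workers record a reaction to their method as a property of their sample.

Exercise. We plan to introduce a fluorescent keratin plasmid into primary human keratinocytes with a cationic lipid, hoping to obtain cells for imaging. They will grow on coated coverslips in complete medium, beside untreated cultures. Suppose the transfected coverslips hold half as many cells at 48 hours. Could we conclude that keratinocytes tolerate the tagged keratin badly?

Solution. Only one group undergoes delivery, and delivery alone can drive function down and stress up. Survival could read low, like insulin, and death signals high, like heat shock transcripts. A harmless construct might be discarded.

The conclusion is therefore premature. In sensitive cancer lines, lipofection itself induces caspase-dependent apoptosis, and inhibiting caspases improves survival and the percentage expressing. In keratinocytes this is only a suspicion. Include a plain GFP plasmid, which should cause similar losses if delivery is responsible. Since resting cannot restore dead cells, test prevention: apply 10, 30 or 100 µM Q-VD-OPh, a pan-caspase inhibitor, from 20 minutes before lipofection through 48 hours. Compare live fluorescent yield with DMSO controls, collecting detached cells too.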